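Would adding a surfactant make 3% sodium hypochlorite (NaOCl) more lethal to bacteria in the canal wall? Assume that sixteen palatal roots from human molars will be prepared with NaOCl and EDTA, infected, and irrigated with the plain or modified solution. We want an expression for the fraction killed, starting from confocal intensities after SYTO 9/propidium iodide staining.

Let live cells contribute green G and dead cells red D. We want D/(D + G). However, NaOCl/EDTA-treated dentin adds its own red, B, even when uninoculated. We therefore measure (D + B)/(D + B + G), which is larger whenever live cells remain.

First reduce B by preparing roots with saline, sonically activated 17% EDTA and ultrapure water. Treatment reintroduces NaOCl, so try estimating B from identically treated and imaged uninfected roots. With measured red R, score each solution as (R − B)/(R − B + G), using culture wherever B proves inseparable.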